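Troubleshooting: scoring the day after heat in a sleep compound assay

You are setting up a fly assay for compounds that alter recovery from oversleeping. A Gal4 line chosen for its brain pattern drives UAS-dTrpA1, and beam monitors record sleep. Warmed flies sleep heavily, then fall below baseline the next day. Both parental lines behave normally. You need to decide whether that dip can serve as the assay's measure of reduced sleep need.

Possible cause: The driver may also label the ventral nerve cord. Brain cells can induce the sleep while cord cells cause the dip, so your hits could be acting on something other than sleep need. Parental lines cannot locate either effect.

Check: Before dosing, repeat with and without tsh-Gal80, which represses Gal4 in the cord, and include matching parental controls. Use GFP at identical imaging settings to confirm that cord signal disappears and brain targets remain. Targets that express tsh rule out this test.

Run everything together through a 22°C baseline, 24 hours at 29°C and a full recovery day, with your usual sex and lighting. For each phase, subtract the controls' change from baseline from the experimental change, then test whether Gal80 alters that difference.

Action: If comparable induction remains but the dip goes, do not score it as homeostasis. If both remain, homeostasis is possible but unproven. If both go, neither belongs to the brain target alone. Evidence for this split is thin, so let your own cross decide.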